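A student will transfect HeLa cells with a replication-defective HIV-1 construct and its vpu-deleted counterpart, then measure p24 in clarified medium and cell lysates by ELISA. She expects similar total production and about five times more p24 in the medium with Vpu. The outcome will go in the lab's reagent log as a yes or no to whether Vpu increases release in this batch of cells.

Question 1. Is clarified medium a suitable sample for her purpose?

Answer 1. The log needs only a yes or no, and clarified medium is enough to show that Vpu increases release from HeLa cells. She is making no claim about how many times more particles come out. Medium and pellets can disagree about the size of the effect in this system, but both point in the same direction, so her entry would be the same with either.

Question 2. What different aim would make her sample inadequate?

Answer 2. It would fall short if she wanted to put a number on particle restriction. The ELISA responds to free p24 as well as particles, and a difference of about 5–8-fold in medium can be about 20-fold in pellets. A smaller pelletable share under restriction is one possible reason, and uneven transfection or pellet loss is another. Since labs differ in what they find, a person with that aim should check their own supernatants by assaying input, pellet and remainder and confirming that the amounts add up. None of those explanations would change the answer to the student's question.

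Question 3. How should she carry out and record the test?

Answer 3. She should collect medium from both cultures at the same time and clear it at 800 g for 8 minutes. She then dilutes the samples into the range of the standard curve and reads them on one plate in the same buffer. Using the lysates, she adds cell-associated to released p24 and confirms that the cultures produced comparable totals, so that a poor transfection is not mistaken for restriction. Finally, she divides the medium value with Vpu by the value without it. If replicates show the clear increase she expects, she enters "yes", notes the figure as a fold change in supernatant antigen, and moves on without a pelleting step.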